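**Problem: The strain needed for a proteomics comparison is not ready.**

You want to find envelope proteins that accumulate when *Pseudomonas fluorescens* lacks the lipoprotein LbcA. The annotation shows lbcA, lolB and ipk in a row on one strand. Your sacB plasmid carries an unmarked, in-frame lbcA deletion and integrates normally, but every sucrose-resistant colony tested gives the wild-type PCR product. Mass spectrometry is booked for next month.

**Likely cause:** Both lolB and ipk are essential. Even an in-frame deletion can remove an internal promoter or destabilize their transcript, killing the recombinants you want. Picking more colonies will then achieve little.

**Remedy:** Change the allele.

1. Clone the gentamicin resistance gene aacC1 between your arms, facing the same way as the operon. Include its promoter and omit any terminator.
2. Preserve the ribosome-binding site and start codon of lolB.
3. Counterselect on sucrose with gentamicin. Single crossovers also resist gentamicin, so confirm that the vector and all intact lbcA copies are gone.
4. Keep the cassette permanently, since its promoter may be supplying the essential genes.

**Before submitting samples:** Compare lolB and ipk transcripts with wild type, because altered LolB levels could themselves change the envelope proteome. Include a mutant carrying lbcA alone in trans, and assign to LbcA only the changes it reverses.

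**Confidence:** This remedy rests on qualitative precedent at the same locus in *P. aeruginosa*. Both the promoter explanation and its extension to your species are inferences.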